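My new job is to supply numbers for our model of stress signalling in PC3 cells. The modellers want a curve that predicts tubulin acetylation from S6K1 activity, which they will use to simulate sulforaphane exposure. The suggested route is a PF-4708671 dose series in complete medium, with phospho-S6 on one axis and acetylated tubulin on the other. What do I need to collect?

A curve fitted straight from that series could make the model predict the stress response backwards. In unstressed PC3 cells the inhibitor brings phospho-S6 and acetylation down together, while S6K1 phospho-Thr389 climbs. In mouse embryonic fibroblasts, sulforaphane brings phospho-S6 and phospho-Thr389 down while acetylation climbs. I can't assume that one phospho-S6 value corresponds to one acetylation value.

So I'll try sulforaphane on our PC3 cells first, since I need their own response. Next I'll run it alongside the inhibitor, pairing each with a control for solvent and timing. I'll begin the drug at 10 µM for 3 hours and tune from there. Every lysate gets blotted for phospho-S6, acetylated tubulin and total tubulin. If both treatments cut phospho-S6 and acetylation splits, the drug curve cannot represent sulforaphane.

I also mustn't label that curve as the effect of catalysis alone, because the compound alters the kinase's phosphorylation too and might disturb a non-catalytic role. The modellers will get stress parameters from sulforaphane samples, with the inhibitor supplied as a separate input.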